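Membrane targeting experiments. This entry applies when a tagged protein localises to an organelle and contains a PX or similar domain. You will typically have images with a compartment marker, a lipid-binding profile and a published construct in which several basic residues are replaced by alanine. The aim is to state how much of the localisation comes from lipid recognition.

1. Make each substitution individually. Combined mutations can remove protein association too, as TKS5 R42A/R93A does with MT1-MMP, inflating the apparent role of lipids.
2. Test every mutant for lipid binding and co-immunoprecipitation with that domain's candidate partners, including the compartment marker. Normal folding or binding through other domains cannot reveal this defect.
3. Judge the lipid contribution by imaging a mutant that loses lipid binding but keeps its partners, because its defect is selective. Without one, record the contribution as unresolved by mutagenesis.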